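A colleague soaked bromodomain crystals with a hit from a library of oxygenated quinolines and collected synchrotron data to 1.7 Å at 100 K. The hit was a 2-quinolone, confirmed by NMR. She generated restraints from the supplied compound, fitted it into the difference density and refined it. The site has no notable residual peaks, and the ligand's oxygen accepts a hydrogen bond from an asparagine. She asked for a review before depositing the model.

Maps like this one average over the molecules present in the crystal during exposure, so they can differ from the stock if the compound reacts. That matters for quinoline N-oxides, whose oxygen can move from nitrogen to a ring carbon, apparently in the beam, although the evidence is sparse. For such a ligand, the oxygen has to be located in omit density before the connectivity is accepted.

Her compound, however, went into the drop as a 2-quinolone. Its oxygen is already on carbon in a stable lactam, and there is no N–O bond to rearrange. Taking the connectivity from the supplied compound was correct, and she has no reason to refine competing isomers or split the frames by dose.

She should finish with ordinary validation, checking ligand geometry, clashes and B-factors against those of nearby residues. She can then deposit the 2-quinolone as built and describe its hydrogen bond to the asparagine as an interaction of the compound she screened.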